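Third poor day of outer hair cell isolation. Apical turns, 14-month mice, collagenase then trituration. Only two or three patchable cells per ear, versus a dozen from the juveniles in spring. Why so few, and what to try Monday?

My best bet is age. By 14 months the apex may already have lost many outer hair cells, depending on strain, and the survivors probably tolerate trituration poorly. Harder bone also slows the dissection, so two or three cells may be close to what this method can give. Tired enzyme or a solution error is less likely, but I haven't had a juvenile control since spring.

On Monday I'll run one juvenile alongside, with fresh collagenase and solutions checked for pH 7.3 to 7.4 and about 300 to 310 mOsm. If that also fails, it's the reagents or my handling.

From the old mouse, I'll fix one ear for phalloidin and inspect the other before digestion. Gaps in the rows would mean the cells were already gone, so I should move toward the middle turn. Full rows followed by swollen cells would point to the isolation. I'll dissect in cold solution, start with about 0.5 mg/mL collagenase for five minutes, and give just three or four passes through a wide, fire-polished tip, checking between passes and patching within the hour.

If the yield stays low, I'll skip dissociation, hold the apical coil under a nylon grid and patch in place after clearing neighboring cells with a suction pipette. That also avoids selecting only the toughest survivors.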